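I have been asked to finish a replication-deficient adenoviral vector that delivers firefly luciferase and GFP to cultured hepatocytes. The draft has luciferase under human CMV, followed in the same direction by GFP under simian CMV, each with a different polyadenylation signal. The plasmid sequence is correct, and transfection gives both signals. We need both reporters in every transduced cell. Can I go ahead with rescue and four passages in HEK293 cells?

I should replace simian CMV with human EF1α before rescue, keeping the different polyadenylation signals and accepting possibly dimmer GFP. The two CMV promoters are only about 61% identical, but they can still recombine as the virus grows, probably through short conserved stretches. Luciferase lies between them and could be nearly gone within three passages. I would still see green cells, a good titre and a perfect plasmid sequence.

Mixing two single-reporter vectors would not guarantee both genes in each cell, so rebuilding is my best route.

The evidence for both the problem and the fix covers very few constructs, so I will check mine. I will digest DNA from purified passage-four virus beside the plasmid, using enzymes that release luciferase on its own fragment, and look for new bands or fading relative to the backbone. Then I will divide the luciferase/backbone qPCR copy ratio in virus by that in plasmid. This gives an upper limit on the intact fraction, and a substantial shortfall means rebuilding.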